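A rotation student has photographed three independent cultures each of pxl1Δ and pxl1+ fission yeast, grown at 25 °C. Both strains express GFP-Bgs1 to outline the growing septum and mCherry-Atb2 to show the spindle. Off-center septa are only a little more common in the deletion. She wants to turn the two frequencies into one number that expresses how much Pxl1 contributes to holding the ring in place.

Start with how an off-center septum arises. A ring lacking Pxl1 can slide until primary septum, made by Bgs1, becomes visible. Septum position therefore records where the ring stopped, and altering Bgs1 can alter that record.

Let w be the defect frequency in wild type, P the effect of deleting pxl1, T the effect of the tag in wild type, and B any additional effect of the tag in the mutant.

| Bgs1 | pxl1+ | pxl1Δ | Difference |
|---|---|---|---|
| Untagged | w | w + P | P |
| GFP-tagged | w + T | w + T + P + B | P + B |

Her subtraction removes T but leaves B. Because GFP-Bgs1 partially rescues pxl1Δ, while wild-type septa have no room to improve, B is expected to be negative. Her number probably underestimates P. The table shows how to recover it.

1. Grow all four strains in replicate, keeping mCherry-Atb2 in each, and stain with Calcofluor White.
2. Measure cell length L and the distance d from septum to nearest tip. The center lies at L/2, so percent offset is 100 × (L/2 − d)/L. Report the distribution and the fraction above 10%. Count singly septated and multiseptated cells separately.
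3. Report P, from the untagged row, as the main effect. Expect roughly 30 percentage points for off-center septa.
4. Calculate B = (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across replicates. Negative values indicate suppression, and positive values indicate aggravation.
5. Confirm sliding by filming a ring marker about every three minutes from spindle appearance, with Bgs1 untagged. Check each marker against the marker-free mutant.

B must be measured locally, because the evidence rests on one construct and the mechanism is unproven. GFP-Bgs1 reportedly helps an rng2 mutant too, so B cannot be presumed zero for other ring genes.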